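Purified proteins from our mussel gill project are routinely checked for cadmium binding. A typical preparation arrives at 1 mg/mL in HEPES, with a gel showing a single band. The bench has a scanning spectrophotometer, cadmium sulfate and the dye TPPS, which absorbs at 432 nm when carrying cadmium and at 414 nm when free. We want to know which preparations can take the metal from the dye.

Proteins can bind metal-free TPPS and shift it toward 432 nm, so a true cadmium binder may produce no 414 nm peak in plain buffer.

1. Combine 50 mM HEPES–NaOH at pH 8.0, 2 µM TPPS and 6 µM cadmium sulfate, as final concentrations. Wait for the 432 nm band, which shows that the complex has formed.
2. Add SDS to 0.1%. This is the essential step, because it suppresses dye binding to protein.
3. Scan cadmium-free dye with and without protein, each with and without SDS, to verify that detergent holds the peak at 414 nm.
4. Add protein to the reagent at 0.05 mg/mL and scan from 400 to 450 nm. Against a protein-free blank, binding raises 414 nm and lowers 432 nm.
5. Run 0.1 mg/mL lysozyme as a nonbinder. Also add EDTA with your protein present, since EDTA alone cannot expose hidden release.
6. Confirm hits and important negatives by calorimetry without dye or detergent. This qualitative recipe has had little testing, and SDS may unfold your protein.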